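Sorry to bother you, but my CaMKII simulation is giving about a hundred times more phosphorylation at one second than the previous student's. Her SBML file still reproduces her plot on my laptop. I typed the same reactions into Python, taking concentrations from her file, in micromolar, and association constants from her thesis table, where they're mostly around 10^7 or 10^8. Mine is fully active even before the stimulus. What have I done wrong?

This is almost certainly a units mismatch. Association constants of 10^7 to 10^8 are in per molar per second, so with micromolar concentrations your binding is a million times too fast, and resting calcium saturates the kinase. You see only a hundredfold difference because phosphorylation hits its ceiling.

1. Divide every second-order association constant by 10^6, giving mostly 10 to 100 per micromolar per second. Leave first-order rates alone.
2. Compare the converted values with those in her SBML file.
3. Equilibrate at resting calcium, check that activity stays low, and then stimulate.

If the curves still differ, load her file with libRoadRunner and compare each reaction rate at identical concentrations, allowing for compartment volume. That will expose any typos.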